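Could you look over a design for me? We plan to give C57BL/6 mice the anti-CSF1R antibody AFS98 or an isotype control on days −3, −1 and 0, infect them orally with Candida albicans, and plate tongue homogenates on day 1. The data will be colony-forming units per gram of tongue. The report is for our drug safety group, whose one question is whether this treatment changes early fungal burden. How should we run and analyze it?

Your two-group design will do the job.

This treatment takes more work to interpret when someone wants to name the cell behind its effect. In day 1 infected tongues, it depletes Langerin⁺ dendritic cells while Langerin⁻ macrophage-like cells show no clear decline, so a claim about macrophages would call for separate subset counts. Your safety group is asking whether the antibody changes burden, and that answer is the same whichever cells are responsible.

1. Choose group sizes from the smallest change that would matter to the safety group and the usual scatter in your colony counts.
2. Assign mice at random, spread both treatments across cages, and match the isotype dose and schedule to the AFS98.
3. Infect both groups from the same inoculum, alternating between them.
4. Weigh, homogenize and plate the tongues under coded labels.
5. Compare log-transformed colony-forming units per gram between groups.

Report the fold difference and its confidence interval as the effect of CSF1R blockade on day 1 fungal burden.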